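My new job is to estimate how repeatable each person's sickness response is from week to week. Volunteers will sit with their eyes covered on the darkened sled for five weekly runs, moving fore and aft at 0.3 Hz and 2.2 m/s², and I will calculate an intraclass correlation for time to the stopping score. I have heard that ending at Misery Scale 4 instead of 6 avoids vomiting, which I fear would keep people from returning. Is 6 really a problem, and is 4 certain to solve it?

Yes, 6 is a problem. Across repeated runs, I should expect something like a quarter of my volunteers to retch or vomit on some occasion within 30 seconds of reporting it.

Stopping at 4 is only a reasonable bet, so I'll pilot it and watch everyone for five minutes afterward. I'll lose the nausea data, but I can still estimate repeatability for earlier symptoms. Every week, I'll warn people about vomiting, have bags and cleaning materials ready, ask about nausea at each rating, and stop at the first yes or score of 4 or more.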